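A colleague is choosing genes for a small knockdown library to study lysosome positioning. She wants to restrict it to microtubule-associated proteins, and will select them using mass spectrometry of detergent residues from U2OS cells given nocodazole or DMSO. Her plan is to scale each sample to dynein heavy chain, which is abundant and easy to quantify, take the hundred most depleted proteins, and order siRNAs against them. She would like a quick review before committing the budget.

The selection needs changing, or the library could omit a major motor that positions lysosomes. Nocodazole raises dynein, dynactin, BICD2 and LIS1 in U2OS residues while lowering tubulin. None of that group would make a list of the most depleted proteins, and the knockdown screen cannot recover genes it never targets.

Scaling to dynein adds a second error. Dividing by a reference that rises makes unchanged proteins look depleted, and most proteins in this assay change little.

She should compare equal cell equivalents, use histones as the reference, and confirm the treatment through falling tubulin and EML4 or MAP4. Dynein is unsuitable as a positive control too. She can then rank by depletion while keeping a second list of proteins that rise and suspected binders that stay level. Candidates from both lists need imaging with and without drug, before and after extraction, to show where they are retained.

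I recommend including dynein and its partners from the outset, and filling the remaining places once the images are in.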